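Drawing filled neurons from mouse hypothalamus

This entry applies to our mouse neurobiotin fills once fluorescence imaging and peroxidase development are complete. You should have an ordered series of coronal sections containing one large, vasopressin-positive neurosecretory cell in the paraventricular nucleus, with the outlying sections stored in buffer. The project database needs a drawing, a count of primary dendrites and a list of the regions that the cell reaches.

Most people would find the fiber heading for the pituitary and mark everything else as dendrite. In rats, these cells can have two to four axon-like processes, so that shortcut can inflate dendrite counts and conceal central projections. The evidence is sparse and may not extend to mice, so check each cell.

1. List every process leaving the soma and proximal dendrites at 100×, including in neighboring sections. Photograph each origin through focus, because tracer can enter another cell's contacting fiber.
2. Follow all of them to their ends before assigning names, even after finding an axon. This matters most, because beading alone cannot establish identity.
3. Call an independent process axon-like if it contains vesicular glutamate transporter 2, runs far without tapering, or branches extensively into fine beaded strings.
4. Process alternate outlying sections until label ends, then those between. Search beyond myelinated tracts, since vanished label can reappear, and mark such connections as inferred.
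5. Tally independent origins, collaterals and ambiguous short beaded processes separately, so that doubtful calls stay visible. Totals are minimums because filling is incomplete.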